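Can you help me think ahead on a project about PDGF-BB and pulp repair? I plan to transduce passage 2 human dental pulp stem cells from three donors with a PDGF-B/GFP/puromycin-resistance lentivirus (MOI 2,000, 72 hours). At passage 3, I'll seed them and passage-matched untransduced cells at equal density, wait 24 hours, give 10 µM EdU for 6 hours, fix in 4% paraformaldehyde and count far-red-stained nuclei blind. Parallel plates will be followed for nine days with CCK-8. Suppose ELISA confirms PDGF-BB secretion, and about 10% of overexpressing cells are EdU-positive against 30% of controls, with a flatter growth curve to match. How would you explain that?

PDGF-BB is normally a mitogen for dental pulp stem cells, so a threefold fall in EdU labelling makes me look at what else separates your groups. One received lentivirus at an MOI of 2,000 for three days, and the other received none. These cells are usually transduced at MOIs of roughly 5 to 50. If your figure means transducing units, it is at least forty times that, enough to make DNA damage responses, antiviral signalling, heavy transgene expression and toxic carryover from the stock serious burdens. Polybrene or puromycin, if used, would add to the stress, and the resulting arrest could easily persist one passage later.

The ELISA shows that the transgene works, but it cannot tell you why growth slowed. Likewise, CCK-8, blind counting and three donors support a real slowdown without identifying its cause. Sustained, excessive PDGF signalling could itself induce senescence, but this design cannot distinguish that from vector stress.

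I would titrate down to the lowest MOI giving adequate GFP expression, shorten exposure to overnight, and include a GFP/puromycin vector at matched dose and selection. Also give recombinant PDGF-BB to untransduced cells, and check viability and senescence markers.

The likeliest explanation for your 10% versus 30% is damage from the very heavy transduction. It would not justify concluding that PDGF-BB inhibits proliferation.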